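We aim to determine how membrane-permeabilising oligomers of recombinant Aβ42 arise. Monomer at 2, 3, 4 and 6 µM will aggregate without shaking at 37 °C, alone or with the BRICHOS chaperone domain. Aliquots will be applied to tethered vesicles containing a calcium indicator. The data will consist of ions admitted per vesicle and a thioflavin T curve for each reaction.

Origin will be decided by each population's timing, seeding response and sensitivity to a second inhibitor. BRICHOS sensitivity cannot decide it, because the chaperone can neutralise existing oligomers as well as block secondary nucleation. The population it suppresses most may be primary, with the secondary product still detectable. Complete loss will be treated as a warning, since covering fibril surfaces should spare primary production.

1. Sampling will run from early lag to plateau at every concentration. Inhibited reactions will be compared at their own half-times.
2. Normalised reference histograms A and B will come from the late lag and plateau, provided a different population dominates each. Fitting H(n,t) = a(t)A(n) + b(t)B(n), with n as ions per event, will give counts a and b. We will check residuals and confirm that shapes persist when dilution leaves 10–20% of vesicles responding.
3. Each population's abundance O will be fitted globally to dO/dt = k₁m^p + k₂m^q·M − k₃O, with reaction orders p and q. Fibril curves will constrain free monomer m and fibril mass M. A substantial early rise that a secondary-dominated model underpredicts will favour primary formation.
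4. Reactions with 2% seeds will bypass primary nucleation, as verified by near loss of the lag. Secondary products should dominate them.
5. A chemically unrelated small-molecule inhibitor of secondary nucleation will be tested. It should reduce secondary products and spare primary ones.
6. BRICHOS will be added to preformed mixtures, and both populations will be quantified separately to detect neutralisation.

We will assign a pathway only where these tests agree, and otherwise report the suppression with origin unresolved. A mainly primary population probably contributes little to fibril formation if fibrils arise mainly by secondary nucleation. Conclusions will cover only oligomers active on synthetic vesicles, will allow for minor routes, and will not infer binding or disassembly.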